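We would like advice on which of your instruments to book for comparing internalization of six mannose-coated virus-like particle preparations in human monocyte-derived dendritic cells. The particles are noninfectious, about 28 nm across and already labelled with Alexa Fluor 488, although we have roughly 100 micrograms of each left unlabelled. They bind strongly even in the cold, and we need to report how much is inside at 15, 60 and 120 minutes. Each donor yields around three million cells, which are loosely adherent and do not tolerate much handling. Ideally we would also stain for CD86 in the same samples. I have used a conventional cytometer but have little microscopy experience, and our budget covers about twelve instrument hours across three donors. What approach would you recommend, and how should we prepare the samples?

Book the conventional cytometer and quench surface fluorescence with anti-Alexa Fluor 488 antibody. Allow three hours per donor, leaving three for a pilot.

Use 50,000 cells per round-bottom well, starting around 2 µg/mL particles. Stagger additions so all time points finish together, with matched ice controls and untreated cells. Chill, wash, Fc-block, and stain with CD86-APC and a viability dye. Split each sample, add quencher to half (about 25 µg/mL, 30 minutes on ice), and read without washing.

Quenching is incomplete, so calculate the fraction quenched in the ice controls. Surface signal is unquenched minus quenched fluorescence, divided by that fraction, and the remainder is internal. Subtract autofluorescence first and correct for each preparation's labelling.

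If quenching is poor, imaging cytometry is the best fallback, though it needs more cells and time.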